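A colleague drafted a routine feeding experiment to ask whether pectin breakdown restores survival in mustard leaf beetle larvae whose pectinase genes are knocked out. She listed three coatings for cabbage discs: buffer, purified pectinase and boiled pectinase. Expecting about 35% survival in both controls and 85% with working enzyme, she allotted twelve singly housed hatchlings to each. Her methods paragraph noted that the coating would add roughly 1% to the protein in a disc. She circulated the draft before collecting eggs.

The weak point is the assumption that the two controls will match. Her 1% is calculated against total leaf protein, much of which lies behind walls these larvae can barely open. The coating is freely available, so boiled enzyme could provide a substantial share of their usable protein and partly rescue them.

She should provisionally place that group halfway, at 60%. The number per group is about 7.85 × [p₁(1−p₁) + p₂(1−p₂)]/(p₁−p₂)², where p₁ and p₂ are the survival fractions compared, giving 80% power at two-sided α = 0.05. Distinguishing 60% from 85% needs nearly 50 larvae, and distinguishing it from 35% needs about 60. Twelve would probably miss either gap.

She should also add serum albumin at the enzyme's mass, in the same coating solution. Otherwise, partial rescue could mean either nourishment or incomplete boiling. Albumin against buffer measures the protein benefit, while active against boiled measures catalysis. If boiled enzyme beats albumin, she should look for residual activity or contaminants.

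The midpoint rests on narrow evidence, so a pilot on cabbage should guide the final numbers.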